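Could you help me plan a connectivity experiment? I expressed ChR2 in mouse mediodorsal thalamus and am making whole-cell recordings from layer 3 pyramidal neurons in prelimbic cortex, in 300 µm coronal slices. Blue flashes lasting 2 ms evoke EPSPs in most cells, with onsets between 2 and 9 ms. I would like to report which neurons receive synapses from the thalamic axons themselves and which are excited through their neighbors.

Test each cell in bath tetrodotoxin (TTX) together with 4-aminopyridine (4-AP), and judge the connection by the response with both drugs present.

This standard recipe needs changing in the living brain. There, strong illumination of about 20 mW lets direct EPSPs survive TTX alone, so 4-AP is usually a needless convulsant, and TTX goes on the surface at about 1 mM. Your recordings are in slices, where the bath reaches the cells readily and TTX normally abolishes direct responses too. The usual protocol is right for you.

1. Collect a stable baseline of EPSP amplitude and onset. Keep the light power, spot and pulse length fixed, and monitor access resistance throughout.
2. Wash in 1 µM TTX. Confirm that injected current no longer evokes spikes, which means neighboring neurons should also be unable to relay excitation. Expect the EPSP to disappear, and do not classify the cell yet.
3. Add 100 µM 4-AP while keeping the TTX, and allow several minutes for it to act. Blocking potassium channels helps ChR2 depolarize the terminals enough to release transmitter without spikes.
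4. Repeat the flashes. Score a cell as directly connected if its EPSP returns, even with a later onset or a different amplitude. Otherwise, report no detectable direct input, since a weak connection could be missed.
5. In some connected cells, add 10 µM NBQX and 50 µM AP5. A glutamatergic synaptic response should vanish, whereas a photocurrent in the recorded cell would remain.
6. Fix the tissue, verify the injection site, and look for ChR2-expressing cell bodies in prelimbic cortex. Their terminals could pass the same test and be mistaken for thalamic input.

Report the connected cells as a fraction of all those that completed the drug sequence with a stable recording.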